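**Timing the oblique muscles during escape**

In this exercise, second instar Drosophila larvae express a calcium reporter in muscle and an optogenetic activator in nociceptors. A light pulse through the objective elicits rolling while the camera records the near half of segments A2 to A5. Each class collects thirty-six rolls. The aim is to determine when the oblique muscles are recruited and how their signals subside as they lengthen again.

These two aims call for different sampling plans. Although withdrawal from harm might suggest otherwise, larvae roll toward the side whose nociceptors are stimulated. Muscles facing the lens are consequently seen entering the C-bend about four fifths of the time. A class can expect ample material on recruitment but only six or seven views of relaxation.

Use nociceptor stimulation for the first aim. For the second, multiply the number of recordings required by six, or supply larvae for activation of Goro command neurons. This downstream trigger can reveal both phases, perhaps because it carries no information about where the stimulus arrived.

Capture about 60 frames each second and enter every roll in a table, with separate columns for direction and visible phase. Measure onset, shown by brightening together with shortening, in contracting views only. Study subsiding signals in relaxing views, since muscles that merge into the bend may remain active.

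The expected yield is only loosely established. Compare it with the class table, and measure it afresh for uniform lighting or interneuron activation.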